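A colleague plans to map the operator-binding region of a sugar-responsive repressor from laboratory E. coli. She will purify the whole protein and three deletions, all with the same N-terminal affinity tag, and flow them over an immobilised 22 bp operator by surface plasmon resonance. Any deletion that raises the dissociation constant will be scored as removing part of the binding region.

The plan assumes that a shared tag cancels. In one basic DNA-binding enzyme, an N-terminal tag weakens only the truncation, which, untagged, trails full-length protein only on longer DNA. Whether repressors behave similarly is unknown, so she should check. She should purify all four identically, untagged and free of nucleic acid, then measure deletion-to-full-length Kd ratios with the operator in 22, 40 and 60 bp duplexes. Any cellular follow-up should tag each end in turn. I recommend scoring only defects that persist without the tag, with their DNA lengths stated.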